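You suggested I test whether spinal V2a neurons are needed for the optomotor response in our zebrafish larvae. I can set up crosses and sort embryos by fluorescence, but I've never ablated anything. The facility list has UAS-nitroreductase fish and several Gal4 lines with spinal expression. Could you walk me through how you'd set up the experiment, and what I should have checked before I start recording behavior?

I'd cross UAS-nitroreductase to a vsx2 (chx10) Gal4 and ablate with metronidazole. Image the pattern first, since hindbrain or retinal expression would confound the result. If every driver has it, laser-ablate spinal cells instead.

At 4 dpf, treat sorted larvae with fresh 10 mM metronidazole in 0.2% DMSO for 24 hours in darkness (about 1 mM for NTR2.0). Wash and test at 6 dpf. Include vehicle-treated positives and drug-treated negative siblings, about 20 per group across three clutches.

Before recording, check that:

- The cells are gone. Count intact somata in fixed segments, since debris stays fluorescent, and extend treatment to 48 hours if many survive.
- Larvae have inflated swim bladders and normal circulation.
- Controls reliably follow gratings at about 10 mm/s.

Also record spontaneous swimming and optokinetic eye movements to separate motor from visual deficits.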